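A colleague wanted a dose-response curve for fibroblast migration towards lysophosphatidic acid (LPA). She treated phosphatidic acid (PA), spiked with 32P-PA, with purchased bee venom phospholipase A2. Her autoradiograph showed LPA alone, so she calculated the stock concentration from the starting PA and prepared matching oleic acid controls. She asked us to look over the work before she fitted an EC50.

Measure the LPA actually in the stock before fitting anything: moles of LPA = LPA counts / decay-corrected specific activity of the starting PA.

Bee venom enzyme preparations can dephosphorylate LPA, probably through a phosphatase impurity. The label washes into the aqueous phase and leaves monoglyceride, which film cannot detect. Her nominal doses may therefore be too high, inflating the EC50. Surviving LPA keeps its specific activity, so the calculation above remains valid.

Her oleic acid control also misses any effect of monoglyceride on the cells. She should run the stock in hexane/diethyl ether/acetic acid (60:40:1) beside monoglyceride, diglyceride and fatty acid standards, then stain with primuline. If monoglyceride appears, she should purify the LPA by preparative TLC, restain, requantify and use that material for migration.

Support for this side reaction is only qualitative, so her enzyme lot needs its own test. In a repeat digest, she can separate aqueous phosphate from LPA chromatographically, subtract the phosphate counts of an enzyme-free tube and divide by input counts to obtain the fraction lost.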